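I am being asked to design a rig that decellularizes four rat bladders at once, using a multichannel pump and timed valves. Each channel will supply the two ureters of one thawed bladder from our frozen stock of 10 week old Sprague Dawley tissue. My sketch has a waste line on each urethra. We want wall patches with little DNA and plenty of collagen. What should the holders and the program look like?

Each DNA or collagen reading will come from a wall exposed to whatever flow path I build. My sketch lets all four bladders fill, so they could agree nicely while all carrying two to three times the DNA per wet weight of bladders drained through a cut apex. They would be considerably poorer in collagen and glycosaminoglycan too.

I'll replace the urethral lines with a drip tray and mount each organ with its apex removed and the opening unobstructed. Every channel gets 3 ml/min. The valves will select 1% Triton X-100 for the first 6 hours, deionized water for the next hour and 1% SDS for the final 2, before a thorough wash.

Is this sure to work? Not in every respect. The advantage holds for this tissue, flow and recipe, but other pump rates are unknown territory, and DNA will probably still top the customary 50 ng/mg dry weight. I'll commission the rig with filled and opened bladders side by side, comparing DAPI, thickness, and DNA and collagen per dry weight. I'm building the holders for an open apex.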